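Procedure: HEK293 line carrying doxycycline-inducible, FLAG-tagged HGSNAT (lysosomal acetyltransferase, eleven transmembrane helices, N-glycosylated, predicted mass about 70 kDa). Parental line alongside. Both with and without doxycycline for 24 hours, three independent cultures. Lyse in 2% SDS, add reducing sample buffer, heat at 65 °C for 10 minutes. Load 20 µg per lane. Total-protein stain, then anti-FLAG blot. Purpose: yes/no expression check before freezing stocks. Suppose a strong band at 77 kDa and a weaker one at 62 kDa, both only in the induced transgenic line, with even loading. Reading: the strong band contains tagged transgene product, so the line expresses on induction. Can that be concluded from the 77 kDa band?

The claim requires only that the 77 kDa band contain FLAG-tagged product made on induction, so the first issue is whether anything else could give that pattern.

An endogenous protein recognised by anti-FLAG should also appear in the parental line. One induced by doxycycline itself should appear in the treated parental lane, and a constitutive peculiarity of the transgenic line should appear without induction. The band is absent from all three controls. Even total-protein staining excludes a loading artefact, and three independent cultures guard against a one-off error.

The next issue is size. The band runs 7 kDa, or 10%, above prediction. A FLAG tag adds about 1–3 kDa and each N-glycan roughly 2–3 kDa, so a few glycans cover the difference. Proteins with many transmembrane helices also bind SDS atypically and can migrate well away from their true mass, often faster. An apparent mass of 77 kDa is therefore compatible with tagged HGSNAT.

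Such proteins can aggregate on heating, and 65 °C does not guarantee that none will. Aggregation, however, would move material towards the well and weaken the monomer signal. If the monomer runs fast, it might therefore be the weak 62 kDa band, with the displaced material forming the strong one above it. The sizes alone could not reveal this. There is experimental evidence, though limited, that direct SDS extraction and heating can give a discrete aggregate only modestly above the monomer, and HGSNAT tends to behave this way. The closeness of 77 kDa to the predicted mass is thus no reason to call it a glycosylated monomer.

What matters for the proposed reading is whether an aggregate would still be transgene product, and it would. Aggregation rearranges protein that the cells have already made and cannot supply a FLAG epitope of its own. The signal requires both the transgene and doxycycline, in evenly loaded samples prepared identically. Monomer, glycoform and aggregate all lead to the same answer, so a gentler extraction or a glycosidase digest could not change this decision.

The 77 kDa band can be taken to contain tagged transgene product, and the line expresses on induction. The stocks should be frozen as planned, with the bands recorded by apparent size and extraction conditions and their molecular forms left unassigned.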